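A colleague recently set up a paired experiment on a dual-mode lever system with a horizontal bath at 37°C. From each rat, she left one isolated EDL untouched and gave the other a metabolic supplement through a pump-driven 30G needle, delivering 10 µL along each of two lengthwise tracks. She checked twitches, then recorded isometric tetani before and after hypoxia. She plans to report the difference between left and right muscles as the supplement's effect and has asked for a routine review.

Most people would start by subtracting one leg from the other, trusting that a thin needle and a gentle pump do negligible harm. Pairing controls for differences between rats, but here only one side was punctured. Two such tracks lower maximal specific force by around 30%, far beyond the needle's share of the cross-section. Smooth pumping cannot be expected to prevent this, because the loss occurs with an empty needle, and 20 µL of saline does not noticeably deepen it.

The essential repair is to give the opposite muscle vehicle through tracks of the same number, length and direction. She can provisionally expect it to produce 0.7 times her untouched force. Supplemented muscles at about 0.6 would not, on that evidence alone, indicate toxicity.

Before repeating the series, she should pilot untouched, needle-only and vehicle preparations with equal time out of the bath. Comparing needle-only with untouched gives the price of puncture, while comparing vehicle with needle-only gives that of the fluid. Untouched muscles should reach her usual force, and the two punctured groups should be similar. A large further drop with vehicle would direct attention to its composition or volume. If she simply needs more force, she should try one track or shorter tracks first.

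Her twitch check should be supplemented with contractions at 100–200 Hz, since even 60 Hz can miss the damage.

For hypoxia, she should calculate final force divided by the same muscle's post-injection baseline and compare supplement with vehicle within each rat. Absolute specific force belongs in the report too, because better retention can coexist with a net loss of strength.

Finally, 30% is a starting estimate drawn from few observations. Her pilot ratio should replace it, and she should measure again if she changes muscle size, needle, path or volume, or moves to injections in living animals.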